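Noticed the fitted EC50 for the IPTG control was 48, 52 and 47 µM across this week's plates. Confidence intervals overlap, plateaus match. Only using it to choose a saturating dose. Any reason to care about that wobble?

No, that's about 5% variation, which is very good agreement between plates, and it won't affect your choice of dose.

Use 1 mM IPTG, roughly 20 times your EC50. That gives about 95% of the maximum with a Hill slope of 1, and over 99% with a slope of 2. If 500 µM already sits on your measured plateau, that will do just as well. Keep the same dose across plates and carry on.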